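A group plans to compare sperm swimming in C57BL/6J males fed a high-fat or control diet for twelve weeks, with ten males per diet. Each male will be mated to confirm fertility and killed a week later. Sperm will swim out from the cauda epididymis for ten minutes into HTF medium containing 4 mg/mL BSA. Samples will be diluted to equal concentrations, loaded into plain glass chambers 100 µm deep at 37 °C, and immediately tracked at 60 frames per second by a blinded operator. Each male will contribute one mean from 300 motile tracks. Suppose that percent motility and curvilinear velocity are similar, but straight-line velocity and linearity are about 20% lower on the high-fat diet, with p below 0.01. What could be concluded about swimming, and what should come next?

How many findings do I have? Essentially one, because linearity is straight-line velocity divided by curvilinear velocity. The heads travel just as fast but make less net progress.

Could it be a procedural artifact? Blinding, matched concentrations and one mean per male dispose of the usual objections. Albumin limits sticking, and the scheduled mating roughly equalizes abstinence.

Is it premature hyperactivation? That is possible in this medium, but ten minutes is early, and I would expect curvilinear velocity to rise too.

Is there anything unusual about the sample or chamber that should hold me back? I see nothing. These are freshly released epididymal sperm, in a standard medium, with enough depth to beat normally. Both diets get the same handling, so a consistent difference between the males points to the diet.

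What would I conclude? High-fat feeding makes sperm swim less progressively in this assay, while the proportion moving and their speed along the path appear preserved. I am fairly confident of that, given ten independent values per group and p below 0.01. I would not claim impaired fertility, since these measurements do not test it.

What could produce such a pattern? The heads might swing more widely from side to side, or an asymmetric beat might bend the whole path. Either would be a real change in swimming, and I cannot choose between them from these averages.

What comes next? I would extract lateral head displacement and path curvature from the tracks already recorded, still comparing one mean per male. I would then confirm the effect in new males using the same chambers, and film their flagellar waveforms to find what has changed in the beat.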